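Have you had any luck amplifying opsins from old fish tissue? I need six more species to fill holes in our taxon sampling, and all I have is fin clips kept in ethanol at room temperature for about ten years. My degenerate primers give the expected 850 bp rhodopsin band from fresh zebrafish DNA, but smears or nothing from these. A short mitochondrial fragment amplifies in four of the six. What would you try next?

I'd switch to overlapping 150 to 250 bp amplicons, because your DNA is probably too fragmented for 850 bp. Teleost rod rhodopsin is intronless, so you can design minimally degenerate primers from close relatives' coding sequences.

Re-extract on silica columns after drying off the ethanol and digesting overnight with proteinase K. Use hot-start Taq, 0.4 mg/mL BSA and about 40 touchdown cycles, starting with the four mitochondrial positives. For the other two, spike some extract into your zebrafish reaction. Losing the band means inhibition, so dilute tenfold.

If a TapeStation shows fragments mostly below 150 bp, use hybridisation capture or request frozen museum tissue. Set up away from zebrafish DNA, include extraction blanks and BLAST every fragment, since intact contaminants amplify preferentially.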